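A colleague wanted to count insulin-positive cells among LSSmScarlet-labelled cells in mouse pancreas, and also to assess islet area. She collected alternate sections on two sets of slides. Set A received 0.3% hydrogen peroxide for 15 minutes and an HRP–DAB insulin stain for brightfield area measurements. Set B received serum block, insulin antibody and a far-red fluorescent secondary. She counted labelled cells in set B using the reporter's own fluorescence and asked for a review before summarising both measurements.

Her procedure is sound. Trouble arises when LSSmScarlet must fluoresce in a section that has been through a peroxidase block, because even 15 minutes in 0.3% peroxide can leave it dark. In this experiment, only set A met peroxide, and those slides supplied nothing but DAB measurements. The reporter was read in set B, whose staining involved no peroxide at any stage. She can keep both protocols and summarise as intended, reporting islet area from set A and the insulin-positive fraction of red cells from set B for each mouse.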